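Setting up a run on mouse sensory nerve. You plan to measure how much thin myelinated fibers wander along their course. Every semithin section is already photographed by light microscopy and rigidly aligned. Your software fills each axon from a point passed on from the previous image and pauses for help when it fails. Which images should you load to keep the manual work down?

Loading fewer images can mean more work. In rat cutaneous nerve with axons mostly under 4 µm inside, failures per image climb faster than the image count drops, and widening 0.8 µm steps to 1.6 µm adds about a third more corrections overall. Why would thin fibers get lost? The best guess is that their profiles move or deform more over a longer step, leaving the point outside. Expect a similar penalty in mouse nerve, and watch the pauses as you go. Since your photographs already exist, load them all.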